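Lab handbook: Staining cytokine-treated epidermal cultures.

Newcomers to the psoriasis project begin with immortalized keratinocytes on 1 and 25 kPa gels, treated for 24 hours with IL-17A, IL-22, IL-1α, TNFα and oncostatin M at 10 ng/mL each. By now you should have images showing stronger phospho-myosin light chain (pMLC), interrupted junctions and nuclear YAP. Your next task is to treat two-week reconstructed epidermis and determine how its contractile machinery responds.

1. **Make your prediction from untreated tissue, and expect treatment to lower pMLC.** Stain phospho-Ser19, typically cytoplasmic and strongest basally, and phospho-Thr18/Ser19, which rings spinous and granular cells. Both should weaken by 24 hours, with the rings fragmenting. Your gels cannot predict this, because monolayers show an increase even on soft substrates. A possible reason is that cytokines enlarge matrix adhesions while undermining the junctions and differentiation associated with suprabasal pMLC.

2. **Normalize each model to its own control.** Divide background-subtracted mean intensity in treated epidermis by that in untreated epidermis. Then assess layers and border continuity, which averages conceal. Use independent tissue pilots for effect size, since there is no established fold change.

3. **Confirm stimulation independently.** Measure IL-8, CCL20 or IL-36γ and check that parallel monolayers gain pMLC. This keeps you from discarding a real decrease as a failed run.

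4. **Stain E-cadherin, β-catenin and keratin 10.** These track junctions and differentiation. Include 48 hours, when protein loss is clear, and do not rely on junctional transcripts, which may stay unchanged.

5. **Score YAP on its own.** Subtract background and divide nuclear by neighboring cytoplasmic mean intensity. Like junction disruption, a rise occurs in both models and cannot establish increased pMLC.

6. **Use inhibitors to distinguish junction and motor effects.** Include drug-only controls, because blebbistatin and Y-27632 themselves break monolayer junctions and increase nuclear YAP. Expect the ROCK2 inhibitor KD025 at 20 μM to protect junctions and limit nuclear YAP with little change in tissue diphosphorylated MLC. Off-target action remains possible.

7. **Compare paraffin biopsies by pattern.** Handling alters phosphoprotein intensity, so look for broken outlines.

8. **Keep claims narrow.** Evidence for the reversal is limited and rests on staining, which does not measure force. Recheck the direction for any new line, stimulus or time point, and do not extend it to simple epithelia or endothelium.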